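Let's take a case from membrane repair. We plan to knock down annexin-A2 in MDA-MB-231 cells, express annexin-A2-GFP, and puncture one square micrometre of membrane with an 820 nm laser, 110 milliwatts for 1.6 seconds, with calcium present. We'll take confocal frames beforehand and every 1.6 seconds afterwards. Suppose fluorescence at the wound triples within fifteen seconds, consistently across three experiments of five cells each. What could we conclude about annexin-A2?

What we are following is a fusion protein, with a 27 kDa GFP attached to an annexin of about 38 kDa, so we should ask whether the tag could be directing the movement. For that, GFP would need some affinity of its own for damaged membrane. It is a soluble protein with no calcium-dependent lipid binding, whereas annexin-A2 binds anionic phospholipids when calcium rises, which is exactly what happens at a puncture. A bulky tag might hinder that binding somewhat, but this would weaken accumulation, as would bleaching or leakage through the hole. The tag is therefore not a credible source of a threefold local rise within seconds.

We can conclude that annexin-A2 is rapidly recruited to the site of membrane injury in these cells, with the tagged protein tripling there within fifteen seconds, reproducibly across three experiments. That places it at the wound early enough to take part in resealing. Whether resealing requires it is a separate question, which we would answer by comparing repair in knockdown and rescued cells.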